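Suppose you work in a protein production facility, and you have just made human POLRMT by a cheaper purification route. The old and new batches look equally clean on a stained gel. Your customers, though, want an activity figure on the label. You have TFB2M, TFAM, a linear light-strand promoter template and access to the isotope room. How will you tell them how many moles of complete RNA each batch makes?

You give each RNA one label by starting it from a primer with a radioactive 5′ phosphate. The primer to choose is the RNA trimer covering +1 to +3.

Now, those three bases are all the same, and you have been taught that repeats slide. You might trim the primer to two bases, or move it along so that it ends on the different base at +4. Here, pairing rules mislead you. The two-base primer is the one that slides, and it can also pick up the +4 nucleotide too soon and go no further. That dead-end product is the very trimer you hoped would be anchored, and it primes badly even when supplied ready-made. The plain repeat extends cleanly to full length. This ranking is only qualitative, but a weak primer could make good enzyme look feeble.

So check yours. The repeated nucleotide alone should give no ladder, the +4 nucleotide alone should add one base, and all four should give run-off. Then multiply total primer concentration by the run-off band's share of lane counts, including unused primer. That is your molar yield of primed RNA.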